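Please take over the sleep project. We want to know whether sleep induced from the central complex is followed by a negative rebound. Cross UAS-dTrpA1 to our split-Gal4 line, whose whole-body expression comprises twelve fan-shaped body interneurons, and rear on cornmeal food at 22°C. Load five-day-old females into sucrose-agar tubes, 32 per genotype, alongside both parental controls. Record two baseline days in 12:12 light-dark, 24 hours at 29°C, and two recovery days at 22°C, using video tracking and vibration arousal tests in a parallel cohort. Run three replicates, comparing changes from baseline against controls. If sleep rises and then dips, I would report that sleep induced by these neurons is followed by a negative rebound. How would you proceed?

Warming is the first thing to weigh, because 29°C alters fly sleep by itself, often increasing it by day and reducing it at night, with after-effects on cooling. Both parental controls undergo the same shift, however, and the comparison uses changes from baseline. A dip beyond that seen in both controls would be hard to attribute to temperature alone. Rearing and baseline recording at 22°C keep dTrpA1 below its usual activation range.

Driver specificity could also mislead, since some fan-shaped body lines label ventral nerve cord or peripheral neurons that affect sleep or movement. Here, expression has been characterised across the whole body and comprises twelve interneurons, so that concern has little force.

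Immobility might be mistaken for sleep. Video tracking detects small movements that beam crossings miss, and vibration tests can distinguish a raised but reversible arousal threshold from paralysis. Running those tests in a parallel cohort keeps the stimuli from depriving the main cohort of sleep and disturbing its recovery.

The dip could have more than one mechanism. Flies that sleep heavily may eat less and forage afterwards, or the stimulated neurons may become temporarily less active. Food remains available, and video shows time spent near it. More importantly, the proposed statement says only that induced sleep is followed by a negative rebound, without claiming that homeostatic sleep pressure was discharged. A full 24-hour activation returns flies to 22°C at the same time of day, the light cycle limits clock drift, and two recovery days allow a transient dip to be separated from a shifted sleep profile.

These risks are adequately covered, so proceed as planned. If sleep rises with reversible reduced responsiveness and then falls relative to baseline and both controls, the proposed report would be justified with fairly high confidence.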